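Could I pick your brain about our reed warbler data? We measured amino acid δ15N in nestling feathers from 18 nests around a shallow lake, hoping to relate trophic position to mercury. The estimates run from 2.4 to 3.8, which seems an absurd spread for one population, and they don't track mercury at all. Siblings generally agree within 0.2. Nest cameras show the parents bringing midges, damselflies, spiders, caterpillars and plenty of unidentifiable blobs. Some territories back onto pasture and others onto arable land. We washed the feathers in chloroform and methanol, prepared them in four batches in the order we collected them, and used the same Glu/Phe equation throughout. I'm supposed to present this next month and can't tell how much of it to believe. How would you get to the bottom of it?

The spread probably reflects different mixtures of aquatic and terrestrial prey. Algae and land plants differ in their Glu/Phe offset by about 12‰, or 1.5 trophic levels, enough to explain your whole range.

1. Plot the results and standards by batch. Batch is confounded with date, so prepare two samples from each again together, including the extremes.
2. Estimate each nest's aquatic share from the footage and feather δ13C. Apparent trophic position should rise with it. Score spiders too. They appear to add little to Glu minus Phe, so nestlings getting a quarter of their protein from spiders would read about 0.2 too low.
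3. Analyse midges and caterpillars, covering pasture and arable, then recalculate with a diet-weighted offset and a bird enrichment factor.
4. Plot mercury against aquatic share, which may predict it better than trophic position does.

Sibling agreement suggests repeatable measurements, but present the positions as provisional. If time runs out, show Glu minus Phe against diet.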